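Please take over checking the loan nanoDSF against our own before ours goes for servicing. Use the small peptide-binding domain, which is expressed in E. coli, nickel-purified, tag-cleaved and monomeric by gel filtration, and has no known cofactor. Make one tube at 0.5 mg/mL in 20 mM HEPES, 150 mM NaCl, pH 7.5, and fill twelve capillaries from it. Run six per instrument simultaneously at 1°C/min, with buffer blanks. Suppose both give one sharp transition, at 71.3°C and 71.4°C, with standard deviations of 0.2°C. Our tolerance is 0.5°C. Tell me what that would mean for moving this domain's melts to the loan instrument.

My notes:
I need to decide whether this domain's melting temperature would read the same on the loan instrument, within 0.5°C. The observed gap would be 0.1°C. With six capillaries each and standard deviations of 0.2°C, the standard error of the difference is about 0.12°C, giving a 95% interval of roughly 0.26°C either side. Even the far end, about 0.36°C, is inside tolerance. These are technical replicates, which is what I want when the instrument is the variable.

Could something have come through the purification with the protein? A peptide-binding domain might hold an E. coli peptide or its own cleaved tag, and gel filtration would hardly register the extra mass. That could raise the melting temperature. But all twelve capillaries come from one tube, so any passenger is equally present in both machines. It would matter to a claim about the unliganded domain's stability, and nobody is making one here.

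HEPES becomes more acidic on heating, so the protein will not be at pH 7.5 when it unfolds. It may also aggregate afterwards, making the apparent midpoint depend on concentration and ramp rate. Buffer, concentration and ramp are matched, though, and simultaneous runs remove any difference in sample age. Evaporation from the capillary ends should be minor over a run of about an hour, and the tight spread gives no hint of trouble.

What about the optics? A small domain may have few aromatic residues, and two detectors can give different absolute intensities or ratios. A sharp, reproducible transition on both would show there is enough signal, and we are comparing its position. The blanks cover buffer fluorescence. Agreement near 71°C says less about a protein melting at 40°C, but the request concerns this domain.

If those numbers come back, I will report that the instruments agree within our tolerance and that this domain's melts can move to the loan unit with the same settings. I am confident of that, with no correction or extra runs.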